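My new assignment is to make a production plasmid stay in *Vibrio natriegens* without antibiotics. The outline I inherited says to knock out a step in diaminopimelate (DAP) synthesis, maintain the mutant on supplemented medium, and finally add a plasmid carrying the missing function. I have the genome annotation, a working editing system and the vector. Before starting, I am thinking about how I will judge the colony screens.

A quick reading of a screen with no mutants would blame the editing, and I could waste weeks switching tools. More likely, the mutants would have died, since supplemental DAP apparently cannot sustain this organism. Weak import is the unconfirmed explanation.

So I will install the plasmid first, with a constitutive complementing gene that my edit cannot target, and afterwards remove the last chromosomal gene for that step. Alongside, I will edit an empty-vector strain on DAP. If only complemented cells yield deletions, that points to the supplement as the problem.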